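The inhibitor BES is meant to reveal how much of a lake's methane comes from microbes called methanogens: stop them, and see what disappears. In oxygenated water, however, it can also boost production, possibly through photosynthetic bacteria. Like any blocker, it reports the net result of all its actions.

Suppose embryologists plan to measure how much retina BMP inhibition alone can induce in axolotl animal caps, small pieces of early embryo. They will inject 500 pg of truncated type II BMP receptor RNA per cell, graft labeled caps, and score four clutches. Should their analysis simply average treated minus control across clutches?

That difference also comes from a lone blocker, and averaging cannot separate its actions. In Xenopus caps, this receptor can shut down much of a sister pathway, Activin/Nodal, while BMP remains partly active. Blocking both encourages retina, so whereas BES understates its target's role, the receptor may overstate it.

Reports conflict, and axolotls need their own check. The team should first test falling doses, measuring phospho-Smad1/5/8 for BMP and phospho-Smad2 for Activin/Nodal. Only doses sparing Smad2 belong in the estimate, and there may be none. Even the direction is uncertain, since lasting dual blockade can repress early eye genes in adherent human embryonic stem cells. Each clutch should therefore include control and receptor groups, both with and without an Activin/Nodal inhibitor.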